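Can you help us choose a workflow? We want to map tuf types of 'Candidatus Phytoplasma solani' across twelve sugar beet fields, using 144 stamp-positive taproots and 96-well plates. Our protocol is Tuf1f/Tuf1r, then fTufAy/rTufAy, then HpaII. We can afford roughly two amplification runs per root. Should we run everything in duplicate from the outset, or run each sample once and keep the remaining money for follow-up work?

Duplicates put every specimen through the same procedure twice. That helps with chance errors, but any consistent limitation appears in both copies. Two matching blanks, or two matching misclassifications, can then look like confirmation.

Your protocol has limitations that duplication can't be trusted to fix. In stamp-positive beets, the amplification can fail nearly half the time. We don't know why, or how much simple repetition would help. And however often you digest with HpaII, tuf-d will still be scored as tuf-b. You could spend the whole budget on a patchy map that exaggerates tuf-b.

Run each sample once, and commit the reserve now to a second primer system and TaiI. After checking for the 940 bp product, gather the original extracts of all weak and negative samples onto a new plate, allowing for about 65. Amplify them with fusAF1/tufBR1, followed by a semi-nested round with fusAF2/tufBR1. Combined coverage can exceed nine in ten, though that figure rests on beets from one region. Give every product separate digests with HpaII at 37°C and TaiI at 65°C. The two systems produce different lengths, so include tuf-a, tuf-b and tuf-d references for each on your 8% polyacrylamide gels.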